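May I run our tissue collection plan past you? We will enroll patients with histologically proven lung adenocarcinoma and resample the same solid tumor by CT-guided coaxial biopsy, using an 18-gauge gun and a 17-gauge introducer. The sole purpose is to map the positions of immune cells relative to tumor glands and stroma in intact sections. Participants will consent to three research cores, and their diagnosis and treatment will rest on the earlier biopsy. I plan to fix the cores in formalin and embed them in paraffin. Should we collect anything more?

Your three cores are the right specimen, and the plan needs no addition.

There is a reason to collect more when a lung biopsy is meant to discover whether a mostly solid lesion is cancer. Cores then come back falsely negative for about a tenth of cancers, and a cell block prepared from an aspirate after coring finds about half of those.

Your participants already have a proven cancer in the lesion you are sampling. A core without tumor would be a lost research sample, but nobody's diagnosis would be missed. Aspiration also disrupts the arrangement of glands, stroma and immune cells, so a block could not supply the measurement you want.

Carry out the collection as follows:

1. Review recent imaging and choose a safe path to viable tumor, avoiding necrotic areas and large vessels.
2. Confirm consent and complete the usual checks of bleeding risk.
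3. Position the introducer under CT and verify the tip's location before firing.
4. Take up to the three agreed cores, stopping early if the patient becomes unstable.
5. Ease each core off the needle without squeezing or stretching it, since crushing distorts the distances you intend to measure.
6. Place the cores straight into 10% neutral buffered formalin. Record the time, and keep the fixation period consistent between participants.
7. Withdraw the introducer, check for pneumothorax and hemorrhage, and provide routine observation.
8. Embed each core flat, and have a pathologist examine a hematoxylin and eosin section for viable tumor and preserved structure before mapping.
9. Log any core that lacks usable tumor as unevaluable for the study, leaving the established diagnosis unchanged.

Go ahead with cores alone, as you proposed.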